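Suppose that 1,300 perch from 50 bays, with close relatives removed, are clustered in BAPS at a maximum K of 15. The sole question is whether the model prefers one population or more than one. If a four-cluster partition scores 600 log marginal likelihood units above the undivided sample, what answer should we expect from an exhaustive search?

Families can masquerade as populations, but close relatives have been excluded.

The count does rest on one analytical setting, and such results can shift when the setting changes, much as fluorescence lifetimes in dim retinal images lengthen when photons are pooled by cell before fitting. In BAPS, a low ceiling coarsens the start and can conceal small, weakly distinct groups. Four may well be too few.

To alter this answer, however, a better search would have to favour one cluster. There is only one undivided partition, its score is exact, and it has already lost. Further searching can only maintain or widen the gap.

Expect the answer to remain "more than one". Keep the ordinary settings, and report that the model supports subdivision by at least 600 log units.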